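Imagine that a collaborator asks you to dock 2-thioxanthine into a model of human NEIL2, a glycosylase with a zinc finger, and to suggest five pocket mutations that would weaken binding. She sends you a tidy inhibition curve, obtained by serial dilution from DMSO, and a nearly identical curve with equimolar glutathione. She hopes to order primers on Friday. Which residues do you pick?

Pick none yet, because you may be docking the wrong molecule. This thione can turn into a disulfide in DMSO, and that species can oxidise zinc fingers at doses where the parent does nothing. Her glutathione curve offers little comfort, since damage at half speed still accumulates. Ask for LC-MS of her solution and a curve from fresh reduced compound that has never touched DMSO. Ask also for zinc release rates, read with the dye PAR at 500 nm, with and without a fivefold TCEP excess over compound. If only the disulfide inhibits, her curve cannot justify mutations designed around the thione.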